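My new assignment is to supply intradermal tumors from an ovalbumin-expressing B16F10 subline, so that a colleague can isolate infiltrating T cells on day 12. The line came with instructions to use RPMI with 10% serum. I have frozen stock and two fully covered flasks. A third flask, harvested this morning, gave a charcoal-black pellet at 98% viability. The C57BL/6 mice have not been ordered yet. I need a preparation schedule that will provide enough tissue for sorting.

I should restart from frozen stock and keep the new culture below 80% confluence at every passage. Crowded B16F10 becomes dark and dendritic and tends to yield small tumors or none. Dye exclusion misses this, so 98% viability does not clear the flasks I was given.

In the parental line grown in DMEM, I would accept gray-to-white pellets and reject black ones. That guidance comes from one laboratory, however, and does not show that melanin causes the problem. Both my subline and my medium could alter pigmentation, so I need my own reference.

1. I will make the first split at 50–60% and allow three to five passages before use. I will measure the growth rate and expand into extra flasks, since a day's delay can be enough to overshoot.
2. I will photograph pellets from this sparse culture under consistent lighting and compare each later spin with them. I will also watch for darkening medium and branching cells. If a flask overgrows and blackens, I will replace it.
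3. I will order mice to be seven to nine weeks old at injection and omit those with gray or black shaved skin, where leakage is more likely.
4. I will require at least 95% viability, ice the cells, and inject 2 × 10^5 live cells per mouse within an hour. Each bleb must move with the skin.
5. On day 4, I will apply a preset rule excluding tumors under 2 mm. The parental benchmark is over 90% of mice above that size, although this subline may differ. A shortfall will send me back to color, density, counts, viability, and depth.
6. I will relate pellet shade to day 4 and day 12 diameters before rejecting batches on color alone.

For tissue planning, I will provisionally allow for the parental spread of about 5–15 mm.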